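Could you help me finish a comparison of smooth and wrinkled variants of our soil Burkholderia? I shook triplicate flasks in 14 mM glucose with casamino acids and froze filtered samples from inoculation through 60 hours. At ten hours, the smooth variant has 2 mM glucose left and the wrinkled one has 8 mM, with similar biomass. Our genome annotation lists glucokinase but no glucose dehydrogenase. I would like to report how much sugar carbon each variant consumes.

Measure gluconate in those filtrates before ranking the variants. Burkholderia can oxidize glucose to extracellular gluconate even when no glucose dehydrogenase is annotated. All six carbons stay in the medium, invisible to your assay, and may be used only after glucose runs low. Similar biomass despite very different glucose losses is a warning sign.

1. Assay glucose and gluconate enzymatically in uninoculated medium and every filtrate, and check for 2-ketogluconate. Cover glucose depletion closely, since variants can peak at different times.
2. Add the three concentrations in mM to obtain S.
3. Calculate sugar carbon consumed as 6 × [S(0) − S(t)] mmol/L.
4. Plot each compound and S against growth, judging differences against replicate scatter.
5. Check that the carbon removed, including amino acids, could support the biomass.

Gluconate can hold roughly a third to nine-tenths of the supplied glucose, depending on the variant, which could erase your difference. That range rests on narrow evidence, so measure your own values. Until then, report only glucose disappearance.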